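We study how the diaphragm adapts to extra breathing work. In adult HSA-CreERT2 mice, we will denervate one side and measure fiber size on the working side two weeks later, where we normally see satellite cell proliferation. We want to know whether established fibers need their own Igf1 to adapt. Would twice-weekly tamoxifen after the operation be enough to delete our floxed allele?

Dose beforehand instead, daily on days −18 to −14, and then stop. Postoperative tamoxifen may also delete Igf1 in differentiating satellite cell progeny, which activate HSA, confusing their defects with those of established fibers. Verify deletion in unoperated diaphragm, then use in situ hybridization to measure how much Igf1 fusion returns to fibers. Considerable re-expression leaves a null result unresolved. This advice rests on indirect limb muscle evidence, with mixed findings elsewhere, so test sorted myogenic cells, including differentiating ones, at days 3–7. Wait longer before operating if they show tamoxifen-dependent recombination.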